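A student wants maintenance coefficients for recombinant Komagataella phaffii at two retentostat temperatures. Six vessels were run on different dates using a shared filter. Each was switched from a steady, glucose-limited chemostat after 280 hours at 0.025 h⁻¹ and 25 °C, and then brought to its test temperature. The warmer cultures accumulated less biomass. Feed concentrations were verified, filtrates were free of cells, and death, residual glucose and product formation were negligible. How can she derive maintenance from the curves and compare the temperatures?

Unequal or prolonged time in a slow chemostat can alter later maintenance and confound such a comparison. Here every culture received the same seven volume changes (0.025 × 280), so the ordinary balance and interpretation apply.

Glucose enters at D × CS, where D is perfusion rate and CS is feed concentration. Viable biomass X consumes essentially all of it, spending some on growth at rate μ, with maximum yield YXS, and the rest on maintenance mS:

D × CS = (μ/YXS + mS) × X.

No cells leave or die, so dX/dt = μX. Substitution gives:

dX/dt = YXS × (D × CS − mS × X).

Integrating from the initial biomass X₀ with constant parameters gives:

X(t) = P + (X₀ − P) × exp(−YXS × mS × t),

where the plateau P equals D × CS/mS.

She should fit this curve to each vessel and compare mS between temperatures, using the variation among replicates for uncertainty. At equal glucose supply, a reproducibly lower plateau in the warmer vessels indicates higher maintenance at that temperature.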